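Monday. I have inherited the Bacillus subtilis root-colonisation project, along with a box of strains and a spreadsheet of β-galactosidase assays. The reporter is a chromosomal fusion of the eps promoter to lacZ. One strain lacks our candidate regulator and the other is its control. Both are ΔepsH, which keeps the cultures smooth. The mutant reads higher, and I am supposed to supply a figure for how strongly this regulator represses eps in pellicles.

My first thought was that ΔepsH drops out because both strains have it. But that assumes the regulator acts identically with and without polysaccharide synthesis, and nothing in this spreadsheet tests that. Blocking synthesis can produce roughly twofold apparent repression where intact cells have almost none. More replicates would just repeat it.

So I need wild type and the regulator mutant with eps intact, carrying the same single-copy fusion. I will grow them beside the old pair, unshaken, in our pellicle medium at the usual temperature. I will harvest pellicle and liquid together, disperse them, and read OD600 from the suspension I assay. If lumps survive, I will check total protein, because undercounting biomass inflates activity.

My figure will be intact mutant divided by intact wild type, with its confidence interval and the absolute difference. Separately, I will test the regulator-by-epsH interaction in a two-way ANOVA on log activity. The evidence for this worry comes from one promoter in another species, so Bacillus may be fine. These four strains will tell me.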